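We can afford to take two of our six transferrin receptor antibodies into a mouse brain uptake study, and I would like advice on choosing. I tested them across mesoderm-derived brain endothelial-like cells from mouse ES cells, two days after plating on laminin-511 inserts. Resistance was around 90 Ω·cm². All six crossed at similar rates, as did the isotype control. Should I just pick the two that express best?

Hold off on choosing, because the matching isotype result suggests you mostly measured leakage. These cells need about a week on inserts, unlike the human models that are ready in two days. Your antibodies may still differ considerably.

Repeat the assay on 80 µg/mL collagen IV with 20 µg/mL fibronectin, which should roughly double the mature resistance relative to laminin-511. Seed 1 × 10⁶ cells/cm² and renew the medium daily, always including 10 µM retinoic acid. Follow TEER, which is blank-subtracted resistance times area. Plan transport for day 7 or 8, adjusting to the plateau within days 5–10, and accept only inserts at 300 Ω·cm² or above.

For each antibody, calculate Papp as receiver accumulation rate divided by area and donor concentration. Correct against cell-free inserts with 1/Pe = 1/Papp − 1/Pblank. Advance the two that most clearly and reproducibly exceed the isotype control.

Experience with this schedule is limited to one line, so trust your own resistance curve. The cells are also partly epithelial, which leaves the mouse study as the deciding test.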